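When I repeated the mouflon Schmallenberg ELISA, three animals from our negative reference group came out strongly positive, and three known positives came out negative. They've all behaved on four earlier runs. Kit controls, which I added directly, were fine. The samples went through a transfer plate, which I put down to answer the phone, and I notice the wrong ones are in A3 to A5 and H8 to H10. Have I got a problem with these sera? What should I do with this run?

Your sera are almost certainly fine. It looks as though you picked the transfer plate up rotated by 180 degrees, which swaps A3 with H10, A4 with H9 and A5 with H8. The kit controls passed because they bypassed that plate.

1. Void the whole run and record why. Every transferred sample will have moved, and those that look right may simply have swapped with one of the same status.
2. Check by reading the ODs against a rotated plate map, with A1 as H12. The reference sera should return to about their usual values. Use this only to confirm the cause, since some samples may have been missed or landed in control wells.
3. Repeat from the original tubes with a fresh transfer plate, putting those six sera in duplicate in new positions.
4. In the unlikely event that they are still reversed, check the tube labels and rack order against the worksheet, then test untouched aliquots.

For next time, mark the A1 corner of both plates boldly and line up the marks before transferring. Also send a known positive through the transfer plate with a known negative in its opposite well, such as B2 and G11, so that a rotation shows up even on a plate of unknowns.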